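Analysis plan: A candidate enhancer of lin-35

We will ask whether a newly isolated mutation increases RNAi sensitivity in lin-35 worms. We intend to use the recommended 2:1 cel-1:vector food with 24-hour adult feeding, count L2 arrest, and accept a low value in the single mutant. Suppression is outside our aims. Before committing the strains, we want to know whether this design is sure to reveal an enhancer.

Expectation. The protocol works for lin-35; hpl-2 and lin-35 lin-61, where roughly half the progeny arrest against about 5% for lin-35. It is not guaranteed for a new mutation, so every run will include lin-35; hpl-2 to show whether the assay can detect enhancement in our hands.

Procedure. We will rear both singles, the candidate double and the control double on OP50 at 20°C. Cultures will be matched by OD600 and mixed by volume before seeding. First-day gravid adults will feed for 24 hours, lay for 4 hours on fresh plates of the same food, and be removed. Progeny will remain at 20°C until the same genotype on vector alone reaches adulthood. We will preserve both the mixture and the timing, as it is the combination that is known to work.

Comparison. We will calculate arrested L2 larvae divided by total progeny for each plate and repeat on independent days. We will report the double's difference from each single with a confidence interval, and check the vector plates for arrest unrelated to RNAi. No run will be excluded merely because lin-35 is near the floor. Requiring half-maximal arrest would eliminate the very condition we need.

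Troubleshooting. If the controls do not separate, we will put lin-35 on 100%, 67% and 25% cel-1 and vector, side by side on one schedule.

- Near-complete arrest at 100% and little at 67% will lead us to fine steps between them.
- High arrest at both will lead to wider dilution or shorter exposure.
- Low arrest at 100% will prompt feeding that food to parents from L1. Near-complete arrest then implicates the schedule, while another failure sends us to check the clone and plates.

Decision. With the controls separated, we will call enhancement if the candidate double reproducibly exceeds both singles, and otherwise report no enhancement detected under these conditions.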